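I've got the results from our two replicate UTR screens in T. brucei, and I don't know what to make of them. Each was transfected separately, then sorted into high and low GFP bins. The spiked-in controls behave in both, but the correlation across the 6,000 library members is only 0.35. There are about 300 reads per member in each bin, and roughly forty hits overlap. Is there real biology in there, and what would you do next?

Probably yes, at least among the strongest hits, but I wouldn't trust the full ranking. Two random lists of 200 from 6,000 would share about seven members, so forty would be convincing, whereas lists of 500 would share about forty by chance. Multiply your list sizes and divide by 6,000 to check, counting each direction separately.

The likeliest source of noise is too few independent transfectants per member, which lets clonal variation in GFP masquerade as a UTR effect. Too few sorted cells or genomes in the PCR come next. Your read depth is adequate, and spiked controls can escape these bottlenecks. A mostly neutral library also correlates poorly even when its hits are real.

First repeat the PCR from each bin's DNA. If the repeats disagree, use more template and fewer cycles. If they agree, sort one population twice. Disagreement there calls for more sorted cells, while agreement points to the transfections.

Meanwhile, test ten to fifteen shared hits and a few neutral members individually by flow cytometry, with three clones each. If they hold up, rescreen the best few hundred with at least 50 to 100 transfectants per member, counted by limiting dilution, and several hundred sorted cells per member. Include strong hits from either replicate, since the overlap will miss real ones. If transfectants are limiting, cut the integration site with a nuclease to stimulate recombination, and try Lonza's parasite Nucleofector kit if you use homemade buffer. The kit's advantage is less certain in T. brucei than in Leishmania, so compare one cuvette of each first.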